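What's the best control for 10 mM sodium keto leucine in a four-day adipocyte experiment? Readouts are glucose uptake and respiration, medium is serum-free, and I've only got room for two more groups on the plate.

I'd use 10 mM sodium chloride for one group and 10 mM L-leucine plus 10 mM sodium chloride for the other, assuming you already have untreated cells. The salt is the essential control because it matches the added sodium and approximately matches osmolality. The leucine group tells you whether the effect is particular to supplying the keto acid or shared with its amino acid, although the cells interconvert them and that medium will be about 10 mOsm higher.

If your question is instead whether any keto acid would do this, replace leucine with 10 mM sodium ketoisovalerate. I'd avoid pyruvate, since it is a good respiratory fuel and would move your readouts itself.

Make the keto leucine fresh, add it just before use and keep media dark, since it may degrade riboflavin, which respiration needs. Measure riboflavin in cell-free keto leucine and control media, fresh and after incubation, and restore any loss before attributing effects to the keto acid. Match the pH after equilibration in the incubator, and change all media on the same schedule. Keep insulin and any BSA identical, particularly as albumin binds branched-chain keto acids.

Wash the treatments out and assay every group in the same medium if you want the four-day adaptation, because keto leucine left in the assay can act as a fuel and interfere with pyruvate transport. Check viability and normalise to cell number or DNA, so that cell loss after four serum-free days doesn't look like metabolic suppression.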